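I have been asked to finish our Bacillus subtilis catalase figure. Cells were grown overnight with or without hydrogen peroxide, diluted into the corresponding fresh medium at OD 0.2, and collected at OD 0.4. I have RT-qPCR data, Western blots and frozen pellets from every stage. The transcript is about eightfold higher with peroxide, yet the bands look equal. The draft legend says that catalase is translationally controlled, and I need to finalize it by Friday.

These cells doubled only once. The qPCR reflects their last few minutes, but a stable protein on the blot partly reflects last night. The treated overnight may have destroyed its peroxide and relaxed, while the untreated one induced catalase as it aged. My control could have started with more catalase than the treated culture. Matched media would not prevent that, and the gene need not belong to the general stress response.

First, I need the inherited fraction, which is starting density over harvest density: f = 0.2/0.4 = 0.5.

Second, I can predict the treated-to-control band ratio as [fT + (1 − f)r] / [fC + (1 − f)]. Here r is the mRNA ratio, assumed constant, and T and C are catalase levels in the treated and control inocula, relative to steadily growing controls. With r = 8 and trial values of T = 3 and C = 10, I get exactly 1 with ordinary translation.

Third, and most important, I must replace those guesses with measurements. I will blot both overnight pellets separately beside a control kept in prolonged exponential growth. A stationary-phase marker would offer only supporting evidence.

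Fourth, I will examine abundance. Hidden induction predicts strong bands in both harvests despite little control transcript. A dilution series will show whether signal saturation is compressing my ratios.

Fifth, I will resample after more growth, preferably from exponential precultures. Bringing the control's inherited excess below 10% takes log2[(C − 1)/0.1] doublings, or about seven if C is 10. Carryover predicts that the band ratio will approach the transcript ratio.

For now, the legend will read, "Transcript was induced without a detectable protein difference after one doubling, possibly because of inoculum carryover." That cause is unproven. I will favor post-transcriptional regulation if the gap survives extensive dilution, the protein proves short-lived, or the measured inocula cannot explain it.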